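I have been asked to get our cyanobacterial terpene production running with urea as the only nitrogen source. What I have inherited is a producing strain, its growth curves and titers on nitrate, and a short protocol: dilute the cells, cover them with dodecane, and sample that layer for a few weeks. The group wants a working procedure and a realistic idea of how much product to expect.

Solvent tolerance can change with the medium, so our nitrate records cannot tell me whether the overlay is safe on urea. Dodecane can inhibit dilute urea cultures. So few cells probably make little worth trapping, while stunting them lowers all later production. My main change will be to let them grow first.

I will borrow starting conditions from Cyanothece PCC 7425.

1. I will make nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride. The last two suit that calcifying strain and may not suit others.
2. After two washes in nitrate-free medium, I will inoculate at an OD750 of 0.15 with 1 mM urea and no solvent, at 30°C and about 19 µmol photons/m²/s.
3. At 72 hours I will add 20% (v/v) dodecane and keep it there.
4. I will feed 1 mM urea roughly every four days. Doses above 2 mM shorten healthy growth, and I should watch for yellowing after 7–10 days.
5. My titer will be (overlay concentration × remaining overlay volume + product already sampled) ÷ culture volume.

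Before committing, I need triplicates with immediate, delayed and no overlay, on both urea and nitrate, using 2 mM nitrate per 1 mM urea. Dividing each overlaid culture's growth by that of its uncovered control will separate harm from the solvent from a poor medium. If inhibition remains, I will add it later or start denser. If immediate addition does no harm, I can skip the wait. Total recovery per culture volume decides, because yield per cell can conceal lost growth.

I will tell the group to expect at most about half the nitrate yield. The support for waiting is narrow, covering one strain and one solvent, and it is unknown whether density or acclimation to urea explains it. I must measure our own gain.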